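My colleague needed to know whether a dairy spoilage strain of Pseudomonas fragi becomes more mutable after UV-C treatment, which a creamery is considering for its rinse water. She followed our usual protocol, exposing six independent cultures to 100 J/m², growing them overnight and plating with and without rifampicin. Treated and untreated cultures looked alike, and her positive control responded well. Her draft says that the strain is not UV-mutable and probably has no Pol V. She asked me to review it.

Repeat the assay at lower doses, and until then replace the conclusion with "inconclusive; lower doses not tested". A pseudomonad that seems unresponsive at 100 J/m² can show induction of severalfold or even tens of fold near 5 J/m². The probable reason is that the larger exposure kills the would-be mutants, and overnight growth disguises the loss.

Six replicates all share that bias, and the control may simply tolerate UV better. The remark about Pol V should go, because even carriers of several Pol V operons can be easily killed.

Divide each culture among 0, 2, 5, 10, 20 and 100 J/m², with the same medium, density and depth. Plate for survival straight away, regrow in the dark, and determine resistant cells per viable cell. For each dose, report survival beside the ratio of the treated median frequency to the untreated median. Go lower if 2 J/m² responds best or still kills heavily.

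Support for these doses comes from only a few pseudomonads, so her own series must locate this strain's useful range.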